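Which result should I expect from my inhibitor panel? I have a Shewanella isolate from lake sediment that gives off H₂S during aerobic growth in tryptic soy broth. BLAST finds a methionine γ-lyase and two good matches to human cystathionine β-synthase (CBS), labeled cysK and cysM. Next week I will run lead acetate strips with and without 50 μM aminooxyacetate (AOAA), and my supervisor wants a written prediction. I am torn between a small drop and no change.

I would predict an increase. Both of your options assume that AOAA can only affect production, but your strips show what remains after consumption.

CysK and CysM resemble CBS, yet their job is to use up sulfide, combining it with O-acetylserine to make cysteine. AOAA attacks their cofactor, pyridoxal phosphate. Slow them while your γ-lyase keeps working, and more gas escapes. Don't retreat to "no change" because the broth is rich or the dose is modest. Neither prevents the rise in S. oneidensis.

Expose 2% lead acetate strips for about 20 hours, making sure that untreated cultures stain lightly enough for darkening to show. Normalize to cell density, and get numbers from a methylene blue assay. If you can do genetics, add a cysK deletion and its complemented strain. The deletion should release more H₂S and respond little to AOAA, while complementation should bring release back down.

Those controls matter because the effect is known from one species and the target is inferred. Titrate the drug too, since higher doses may also inhibit your γ-lyase.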